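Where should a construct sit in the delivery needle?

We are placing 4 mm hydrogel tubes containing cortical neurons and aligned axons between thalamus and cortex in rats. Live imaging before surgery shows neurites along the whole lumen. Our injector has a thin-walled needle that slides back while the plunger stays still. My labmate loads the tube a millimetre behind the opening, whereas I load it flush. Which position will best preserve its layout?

Most people load flush and trust the stationary plunger, but that leaves the construct exposed on the way down. Tissue can enter an opening as narrow as 420 µm, and a flush graft gets squeezed between brain and plunger. Recessing it still lets tissue in.

Close the opening instead. Find thin polymer tubing that barely slips over the needle, shut one end with a bag sealer, and cut the seal back to 0.5 mm. Slit the seal three times along the tubing's axis so that air escapes and it can rip. Rehearse in gel until it stays closed going in yet yields to a light tug.

Fit a sterile sheath after loading, leaving some to grasp above the skull. At target depth, lock the needle and lift the sheath with forceps until the tip breaks through. Now retract needle and sheath with the plunger held still.

You pay with a wider track, and the benefit has not been quantified. Check axon length in cleared thick slabs collected straight after surgery, since an undamaged tube can hide crushed contents.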